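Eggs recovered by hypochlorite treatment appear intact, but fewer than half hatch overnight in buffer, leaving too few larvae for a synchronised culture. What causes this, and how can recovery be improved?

The likeliest cause is over-bleaching, which kills embryos while leaving the shells looking normal. Use about 1% sodium hypochlorite and 0.5 M NaOH (final concentrations), vortex frequently, and stop when most adults have broken open, usually after 4 to 6 minutes. Exposure continues during centrifugation, so immediately fill the tube with M9 and spin for 30 to 60 seconds at about 1,000 g. Replace old bleach, which prolongs the time eggs spend in alkali.

Next comes carryover, so wash at least three times in 10 ml of M9. Poor aeration also reduces hatching. Keep eggs below about ten per microlitre, rocking at 20°C with plenty of headspace. Allow 18 to 24 hours, or longer at 15°C, and start with well-fed young adults, since old or starved mothers give poorer preparations.

To distinguish these, put about 100 washed eggs on a seeded plate and compare them with the buffer culture and some unbleached eggs. Good hatching on both plates implicates the buffer, residual bleach or aeration. If only unbleached eggs hatch well, shorten the treatment. If those also fail, suspect the strain or the mothers' condition.

For bleach-sensitive strains, let adults lay for two hours and then remove them, or wash the worms off an egg-rich plate and collect the L1s that hatch over the next two hours.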